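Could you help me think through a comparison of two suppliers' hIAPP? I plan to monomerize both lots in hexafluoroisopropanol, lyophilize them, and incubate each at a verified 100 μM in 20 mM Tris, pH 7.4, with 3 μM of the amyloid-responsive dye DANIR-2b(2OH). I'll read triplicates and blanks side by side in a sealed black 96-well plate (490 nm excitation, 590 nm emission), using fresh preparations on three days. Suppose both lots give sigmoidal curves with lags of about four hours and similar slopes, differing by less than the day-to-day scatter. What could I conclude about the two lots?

Dyes of this kind brighten when they bind the cross-beta structure of amyloid, so fluorescence follows the build-up of aggregates. The lag reflects how quickly nuclei form and multiply to a detectable level, and the slope reflects elongation together with secondary nucleation. Both are sensitive to leftover seeds, impurities and chemical differences in the peptide, which makes them useful for comparing lots. Your hexafluoroisopropanol treatment and verified concentrations give the two a common starting point.

Since the dye binds aggregates, could it be altering the kinetics? There is only about one dye molecule per 33 peptides, and although substoichiometric binders can shift aggregation rates, both lots receive the same dose on the same plate. To conceal a real difference, the dye would have to affect the lots unequally in just the way needed to cancel it, or dominate nucleation in both. Neither is likely for a trace probe with the same peptide sequence and an ordinary lag of hours. Any modest shift would be shared.

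You could conclude that the two lots aggregate with indistinguishable kinetics under these conditions, with any difference smaller than your day-to-day variation. After this preparation, it is reasonable to treat them as interchangeable in this assay. Report the lag, half-time and normalized maximum slope for each lot, along with the paired daily differences, using the three independent preparations as your replicates.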